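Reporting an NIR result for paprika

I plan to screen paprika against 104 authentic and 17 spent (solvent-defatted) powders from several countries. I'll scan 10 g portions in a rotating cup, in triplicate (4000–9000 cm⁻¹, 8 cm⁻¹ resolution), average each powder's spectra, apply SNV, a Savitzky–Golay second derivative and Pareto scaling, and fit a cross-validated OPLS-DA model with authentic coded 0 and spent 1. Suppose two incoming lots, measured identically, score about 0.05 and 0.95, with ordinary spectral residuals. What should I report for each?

I'll start with what extraction removes. The solvent carries away oil and pigments, leaving mostly fibre, protein and other carbohydrate. My spectral range sees that mainly as weaker lipid C–H bands near 4300, 5800 and 8250 cm⁻¹. Could an authentic powder lose those bands another way? Storage fades carotenoids and oxidises some oil, but the hydrocarbon chains largely stay put, and a film left on the bag or cup is trivial against 10 g. Natural oil content varies with seed content, but it would have to fall close to defatted levels to score 0.95, which seems unlikely with 104 authentic powders defining the range.

Could I lose the difference in processing, or mistake grinding for extraction? Rotation and averaging even out packing, while SNV and the second derivative suppress scatter and baseline effects. The lipid bands survive relative to the matrix, and Pareto scaling only reweights them. Ordinary residuals also give me no reason to suspect an unfamiliar material.

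Finally, the model reduces each spectrum to a class score. A little spent powder blended into an oil-rich paprika could disappear within natural variation. Since I haven't calibrated with blends, I can't read the scores as 5% and 95% spent, but that doesn't undermine either classification.

Provided cross-validation separates the classes, I'd report the 0.05 lot as "consistent with authentic paprika by NIR screening" and the 0.95 lot as "consistent with spent, defatted paprika". I'd hold the second lot, confirming by extractable fat and colour if formal rejection is needed.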